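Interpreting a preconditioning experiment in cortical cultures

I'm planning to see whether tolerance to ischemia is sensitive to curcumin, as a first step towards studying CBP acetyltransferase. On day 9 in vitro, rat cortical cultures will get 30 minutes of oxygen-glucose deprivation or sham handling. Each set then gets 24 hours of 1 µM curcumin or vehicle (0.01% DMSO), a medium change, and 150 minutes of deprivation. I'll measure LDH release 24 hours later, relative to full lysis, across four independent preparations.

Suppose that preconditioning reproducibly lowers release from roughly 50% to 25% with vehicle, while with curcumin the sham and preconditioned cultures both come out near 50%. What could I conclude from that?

If curcumin were itself harming neurons or sensitising them to deprivation enough to add 25 percentage points, release should also rise in the sham cultures given curcumin. They stay near 50%, matching vehicle, with room to show more injury. General toxicity is therefore a poor explanation, particularly at only 1 µM. Curcumin changes the outcome only in preconditioned cultures, where it removes the whole benefit.

You could conclude that curcumin, present during the 24 hours after preconditioning, prevents the development of tolerance without measurably changing baseline vulnerability. Because curcumin has many targets, CBP's involvement remains a question for your next step, but tolerance in this model is curcumin-sensitive.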